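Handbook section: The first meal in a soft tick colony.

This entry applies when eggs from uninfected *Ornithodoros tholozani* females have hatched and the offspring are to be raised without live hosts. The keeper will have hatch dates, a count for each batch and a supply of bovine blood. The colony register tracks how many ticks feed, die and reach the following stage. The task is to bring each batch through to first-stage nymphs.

Feeding counts reflect both a tick's readiness to feed and its ability to reach the blood. Larvae of this species seem too small to attach to an artificial membrane, so the hour-long session used for older ticks can leave a healthy batch empty. Feed larvae by immersing them in blood overnight.

1. **Wait until 14–32 days after hatching.** Store batches in the dark at 25°C and 80% relative humidity. The procedure has not been validated for younger larvae.
2. **Check the blood.** It must be heparinized bovine blood, at most one week old and PCR-negative for *Borrelia*. Heparin prevents clotting, and screening protects the colony's uninfected status.
3. **Put five larvae directly into 100 µL of blood in a 1.5 mL conical microcentrifuge tube.** This is the essential step, because it removes the need to attach. For more larvae, use more tubes, as larger groups are unvalidated.
4. **Incubate overnight in a 35°C water bath.** Most larvae survive this, and shorter exposures have not been shown to work. Log the hours, since the best duration is unknown.
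5. **Remove the blood, wash three times with phosphate-buffered saline, and dry on tissue.** This keeps blood from drying onto the larvae.
6. **Give each engorged larva its own tube.** Make two holes in the lid and cover them from inside with breathable tape, which admits air and prevents escape. Return the tubes to the storage conditions for moulting.
7. **Repeat the meal a week later for unfed larvae.** They may engorge at the next opportunity.
8. **Complete the register.** Divide engorged and dead counts by all larvae exposed, and moults by the number engorged. This separates feeding failure from developmental failure.

Run only a few tubes until nymphs appear. From that stage onward, use Parafilm membranes.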